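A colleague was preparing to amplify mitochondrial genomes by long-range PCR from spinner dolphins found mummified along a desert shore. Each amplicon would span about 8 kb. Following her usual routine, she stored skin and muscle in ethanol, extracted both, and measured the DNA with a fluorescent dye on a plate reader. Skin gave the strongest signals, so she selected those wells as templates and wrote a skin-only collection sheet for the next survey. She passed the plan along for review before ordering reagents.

The selection rests on the wrong measurement. An 8 kb product needs template that is unbroken across those 8 kb, whereas the dye responds to short and long fragments alike. The brightest well could contain hardly any usable template.

Skin generally wins on yield and purity, but on a mummy it has also borne the sun and wind. The muscle beneath can keep longer DNA, particularly if it is frozen after collection. Her ethanol-stored muscle may therefore understate what that tissue can offer.

The collection sheet should call for deep back muscle, taken below and behind the dorsal fin, bagged without ethanol and frozen at −20 °C. Each animal should supply enough for several extractions, because some will be very dilute. Skin can still go into ethanol as a backup.

Support for this choice is limited and inconsistent across laboratories, and even muscle may fall short of 8 kb. She should compare the tissues on a gel and try one dolphin-specific amplicon first, since long DNA could be microbial. If that fails, she should use shorter overlapping amplicons.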